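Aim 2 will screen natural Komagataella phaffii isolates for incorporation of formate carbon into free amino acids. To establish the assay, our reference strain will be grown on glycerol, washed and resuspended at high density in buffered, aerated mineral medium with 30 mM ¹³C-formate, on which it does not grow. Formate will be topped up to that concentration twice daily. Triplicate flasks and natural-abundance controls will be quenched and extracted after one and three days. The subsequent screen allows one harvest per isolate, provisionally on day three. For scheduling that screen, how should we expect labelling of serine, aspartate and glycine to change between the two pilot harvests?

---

The natural expectation is that label keeps accumulating, since formate is replenished and assimilation is slow. Formate can enter the folate pool and reach serine through serine hydroxymethyltransferase. Glycine can acquire label through reversal of glycine cleavage, and aspartate through carboxylation of pyruvate with labelled CO₂ from formate oxidation. None of that requires growth.

Could day three nevertheless be less labelled? These are small free pools that turn over, so their enrichment reflects recent inputs, and no growth is replacing the large stock of unlabelled, glycerol-derived biomass. Serine and aspartate could approach their ceiling within a day. As starvation continues, autophagy and proteolysis keep supplying unlabelled amino acids, while biosynthetic activity is likely to wane. Enrichment would then fall with plenty of tracer still present.

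Topping up makes prolonged formate exhaustion unlikely, and aeration and buffering reduce my concern about oxygen and pH. Formate oxidation also supplies maintenance energy, which is the best argument for sustained labelling. But energy does little to replace carbon skeletons, and a continued rise would require assimilation to gain on recycling in cells that cannot grow on this substrate. I find a plateau followed by dilution more plausible. Glycine is the least certain, because its synthesis from formate may be slow enough to lag, though it faces the same dilution.

I therefore expect serine to be clearly labelled on day one, aspartate and glycine probably less so, and all three to be similar or lower by day three. I am moderately confident that waiting will bring no gain, and less sure of an actual decline. I would provisionally move the screen's single harvest to day one, returning to day three only if the pilot shows clearly higher enrichment after natural-abundance correction.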